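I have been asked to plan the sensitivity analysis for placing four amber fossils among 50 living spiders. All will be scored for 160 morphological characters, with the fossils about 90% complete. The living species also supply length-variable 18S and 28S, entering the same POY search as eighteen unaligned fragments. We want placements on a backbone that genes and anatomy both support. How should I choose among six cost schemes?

Fossils usually raise fears of wandering on too few characters, but these are nearly fully scored for morphology.

What bothers me more is that I would naturally choose the scheme with the least conflict between partitions, while letting the search rewrite one of them. Agreement means little when one side can be refitted to match the other. In this job the nucleotides can move toward whatever backbone anatomy prefers, even with all costs equal. I could end up rewarding the scheme that hides conflict best, then announce that the fossils sit in clades confirmed by genes.

So I need to pin down structurally homologous positions before comparing anything. I will align to secondary-structure templates and load the confident regions as prealigned, at equal costs, with gaps as a fifth state. Only ambiguous regions will be optimized, in separate fragments, and different helices will not be pooled.

The six schemes will apply to those ambiguous regions alone. For each, I will weight morphology by the molecular tree length under that scheme divided by its length under equal costs. Then I will calculate (combined length − sum of separate partition lengths) / combined length and take the lowest. Since anatomy can still tug on the loops, I will also check the chosen backbone against the fixed sites alone.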